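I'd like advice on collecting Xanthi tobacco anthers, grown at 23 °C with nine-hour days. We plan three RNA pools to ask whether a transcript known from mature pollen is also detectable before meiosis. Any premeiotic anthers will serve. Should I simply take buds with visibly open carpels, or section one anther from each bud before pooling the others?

Using carpels to vouch for anthers does call for some thought, since a slowly changing feature can straddle an event in the organ next door. In tobacco, the inner tapetum appears about two days before carpel fusion, so open carpels can make you underestimate the anthers by about a stage. Your pools may well mix anthers with and without that layer.

Both kinds are premeiotic, however, which is all that your question requires. Under your conditions meiosis comes roughly three days after the carpels fuse, so the mixture cannot reach across the boundary you care about. Sectioning would cost time without changing which buds qualify. Take those with visibly open carpels, and pool and freeze their anthers.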